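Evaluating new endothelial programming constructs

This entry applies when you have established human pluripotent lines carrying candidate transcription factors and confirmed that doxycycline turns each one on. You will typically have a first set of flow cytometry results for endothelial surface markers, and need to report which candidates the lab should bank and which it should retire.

First-pass scores usually come from unpassaged cells in one medium, so they reflect those conditions as well as the factor.

1. Run every candidate in mTeSR, LaSR basal and plain DMEM/F12, because the base alone can change ETV2 conversion roughly threefold.
2. In each medium, replate on day 2 at about 18,000 cells/cm², maintaining doxycycline. This alone can increase SOX17's VE-cadherin score about tenfold.
3. Retain undisturbed wells, since not every line or factor needs replating.
4. Rank only after all six conditions, because an earlier cut can discard a working factor.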